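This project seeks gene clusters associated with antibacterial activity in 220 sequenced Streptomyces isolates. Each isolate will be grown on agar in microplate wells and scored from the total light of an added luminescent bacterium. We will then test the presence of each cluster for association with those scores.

A hasty association could miss clusters for poorly diffusing antibiotics, because agar overlays can leave a luminous rim of survivors that makes producers look inactive. We will therefore add the reporter in broth. Since competition alone can dim it, activity will be binary: at 24 or 48 hours, light must not exceed the reporter-free blank mean plus four standard deviations. Validation across reporters is limited, so known nonproducers and a hydrophobic-antibiotic producer must classify correctly first. Positives will be independently confirmed before association testing, and negatives may include weak producers.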